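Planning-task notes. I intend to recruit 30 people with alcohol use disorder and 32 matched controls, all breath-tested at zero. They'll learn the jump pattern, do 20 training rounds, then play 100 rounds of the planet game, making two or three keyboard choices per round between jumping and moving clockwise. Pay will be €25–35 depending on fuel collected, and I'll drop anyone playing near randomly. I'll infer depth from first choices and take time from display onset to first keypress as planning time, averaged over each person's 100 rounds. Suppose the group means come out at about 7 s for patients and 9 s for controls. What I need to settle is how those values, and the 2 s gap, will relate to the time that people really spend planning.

Time to first keypress includes taking in the display, deliberating and pressing the key. After training, the perceptual and motor parts should take roughly half a second to a second, so most of a 7 or 9 s latency is available for planning. The clock stops at the first choice, so it covers the advance planning behind the same choice from which I infer depth. Any rethinking at the second or third move lies outside that measure.

Overhead that both groups share cancels in the difference. Patients may be somewhat slower to perceive and respond even when sober, perhaps by 0.1 to 0.3 s as a rough estimate. That is small beside 2 s, and it lengthens their times, so it would slightly hide the gap. For overhead to create the gap, controls would have to be 2 s slower at simply seeing and pressing, which is implausible. Payment for fuel and exclusion of near-random players also limit the contribution from idling or blind pressing.

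I will therefore read both means as modest overestimates of planning before the first move, which should be roughly 6 to 6.5 s in patients and 8 to 8.5 s in controls. The 2 s gap is a fair, perhaps slightly conservative, estimate of how much less time patients spend planning before they act.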